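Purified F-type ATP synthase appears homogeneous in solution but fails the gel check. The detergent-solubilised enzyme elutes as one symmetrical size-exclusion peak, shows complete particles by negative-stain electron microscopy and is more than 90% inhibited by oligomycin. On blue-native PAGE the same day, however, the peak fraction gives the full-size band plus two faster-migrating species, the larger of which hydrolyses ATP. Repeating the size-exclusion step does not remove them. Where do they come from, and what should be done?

They most likely form during electrophoresis, because Coomassie G-250 itself can split F1 from Fo. Your solution measurements, all made without dye, indicate intact, coupled enzyme. The larger, active species is probably F1, with or without the c-ring, and the smaller is probably Fo or part of it. Further size exclusion cannot remove fragments that arise afterwards.

1. Run the same fraction on high-resolution clear-native PAGE. Keep Coomassie out of the sample and buffers, and add 0.01% DDM and 0.05% deoxycholate to the cathode buffer to supply the charge, remembering that deoxycholate can also loosen fragile complexes. If the extra bands disappear, make this your routine gel check.

2. To confirm the cause, run blue native at 4 °C with 0.002% instead of 0.02% Coomassie in the cathode buffer. Load neighbouring lanes with increasing sample dye, starting from none, since fragments that increase with dose implicate it. Even the cathode dye alone may release some F1.

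3. If fragments persist without dye, reduce excess detergent or exchange into GDN or digitonin. Avoid heavy spin concentration, which can concentrate micelles too.

To identify the bands, use second-dimension SDS-PAGE or mass spectrometry. Judge their abundance by protein stain, because free F1 can be disproportionately active. Its activity should also resist oligomycin.

If every gel system splits the enzyme, check it by mass photometry or SEC-MALS instead. I would carry on with this preparation without further purification.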